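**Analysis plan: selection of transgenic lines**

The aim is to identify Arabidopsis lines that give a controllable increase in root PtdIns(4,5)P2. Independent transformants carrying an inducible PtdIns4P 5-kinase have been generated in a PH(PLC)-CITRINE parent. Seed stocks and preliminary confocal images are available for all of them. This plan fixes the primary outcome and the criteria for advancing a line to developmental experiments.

Classify every line by direct lipid measurement, with no prior filtering on the images. PH(PLC)-CITRINE can remain cytosolic in roots despite extensive conversion of PtdInsP to PtdInsP2. Requiring membrane recruitment would create false negatives, potentially among the strongest lines, and no later assay would recover those already discarded.

**Sampling.** Each line and the parent will receive inducer or mock treatment. Each condition will comprise at least three replicates of three seedlings aged about six days.

**Measurement.** Samples will be incubated with 10 µCi of ³²P-orthophosphate apiece for about 20 hours. Extracted lipids will undergo thin-layer chromatography and phosphorimaging. Phosphoinositide mass spectrometry is the fallback if isotope work cannot be arranged.

**Calculation.** We will compute A = PtdInsP2/total labeled phospholipid, B = PtdInsP/total labeled phospholipid, and R = A/B. Each will be reported as an induced/mock fold change.

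**Decision.** A line advances if A and R increase reproducibly beyond the parental response and its mock levels resemble the parent's. The provisional threshold is twofold. It has not been validated and will be adjusted to replicate variability.

**Confirmation.** Advancing lines will be tested over several doses and durations, with A expected to climb as B declines. We will adopt the briefest adequate induction because roots can become abnormal within 12 hours.

**Supporting imaging.** The PtdIns4P reporter PH(FAPP1) will be introduced in a distinguishable color. A reduced membrane/cytosol ratio will count as evidence of substrate consumption, but will not be used for ranking. A salt response will not be accepted as validation of PH(PLC), because it does not demonstrate detection of the kinase's product. Brefeldin A will not be used to enhance recruitment, because it disturbs trafficking and phosphatase localization.

**Interpretation.** The assay does not distinguish isomers and can understate tissue-specific changes. Developmental effects will be interpreted in light of both the gain in PtdInsP2 and the loss of PtdInsP.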